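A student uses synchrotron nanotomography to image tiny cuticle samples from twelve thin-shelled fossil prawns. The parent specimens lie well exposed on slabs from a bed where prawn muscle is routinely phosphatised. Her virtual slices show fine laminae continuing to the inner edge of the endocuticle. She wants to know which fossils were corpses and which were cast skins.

**Do the intact laminae make these probable carcasses?**

No. That inference was borrowed from lobsters. Thin prawn moults can retain the same fine inner layers, so sharper imaging cannot settle the matter.

**What should she examine instead?**

She should search each whole body for muscle in visible and ultraviolet light, checking empty-looking areas spectroscopically against local muscle and cuticle.

**How should she decide?**

Muscle identifies a carcass. Here its verified absence identifies a moult, especially if only the carapace is missing after quiet, rapid burial. Unclear specimens remain indeterminate.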